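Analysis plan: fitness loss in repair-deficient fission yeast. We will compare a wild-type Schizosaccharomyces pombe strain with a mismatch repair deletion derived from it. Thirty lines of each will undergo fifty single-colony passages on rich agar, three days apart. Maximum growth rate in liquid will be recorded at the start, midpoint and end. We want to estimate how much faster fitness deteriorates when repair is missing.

Each passage will use the colony nearest a premarked point, lifted whole, vortexed free of clumps in 1 mL of sterile PBS, and promptly diluted and replated. Touching one region would add recurring selection, with centers expected to yield slower, more stress-tolerant lines than edges. That bias need not cancel between strains, since the mutant supplies more variants to select. Only lines propagated from mixed suspensions will enter the comparison of decline per generation. Because the regional effect is uncertain outside E. coli, separate center-picked and edge-picked lines will check it.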